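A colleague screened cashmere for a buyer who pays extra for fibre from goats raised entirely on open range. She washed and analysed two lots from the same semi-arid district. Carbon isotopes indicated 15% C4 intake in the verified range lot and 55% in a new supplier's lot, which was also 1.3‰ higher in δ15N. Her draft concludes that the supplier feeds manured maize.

Withhold that conclusion until you have subtracted the nitrogen difference that range plants could produce. Wild C4 herbs can be naturally richer in nitrogen-15 than the C3 herbs around them, so goats browsing saltwort and amaranth may resemble goats given manured maize.

The expected gap is the plant offset multiplied by the difference in C4 intake. Borrowing 2.3‰, a provisional figure for dry northern Chinese grassland, gives 2.3 × 0.40, or about 0.9‰. Only 0.4‰ remains. Allowing 1–5‰ for different species gives expectations of 0.4–2.0‰, which comfortably span your result even before uncertainty in diets and lot means is included.

If the forages differ in nitrogen concentration, replace each C4 fraction f with f × N4 / (f × N4 + (1 − f) × N3), where N4 and N3 are the C4 and C3 concentrations.

The offset is not found consistently and can reverse. Test zero and negative values, and sample both plant types together on unmanured range. For now, report that wild forage could explain the fibre, while maize feeding is not excluded.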